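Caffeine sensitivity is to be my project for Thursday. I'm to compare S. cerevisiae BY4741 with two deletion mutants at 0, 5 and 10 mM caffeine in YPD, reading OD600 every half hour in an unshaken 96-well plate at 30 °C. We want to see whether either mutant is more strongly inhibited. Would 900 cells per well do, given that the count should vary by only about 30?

My arithmetic holds, but it won't buy me matching replicates. So few yeast in an unmoving well grow into discrete microcolonies, and duplicate wells give conflicting curves that could obscure a caffeine effect. Starting denser gives an unbroken lawn and tight agreement. I want log-phase cells at a final OD600 of about 0.01 in 200 µL, going by our standard spectrophotometer. Adding caffeine will halve the density, so I'll prepare each strain at 0.02 and gently mix 100 µL with 100 µL of YPD containing 0, 10 or 20 mM caffeine.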